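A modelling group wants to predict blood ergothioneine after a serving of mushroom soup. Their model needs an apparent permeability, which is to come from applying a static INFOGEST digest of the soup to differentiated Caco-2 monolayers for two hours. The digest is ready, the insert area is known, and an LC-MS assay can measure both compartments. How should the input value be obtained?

Apparent permeability is transport rate divided by area and starting concentration. That rate sums passage through cells and passage between them. Anything that loosens the junctions therefore inflates the permeability and the blood prediction.

MTT reports metabolism, so it can miss loosening that transepithelial electrical resistance (TEER) detects. Removing enzymes at 10 kDa leaves a filtrate that can do exactly this at 1:10, whereas a 3 kDa filtrate generally spares the barrier. Retention of bile micelles or enzyme fragments is a possible but untested explanation.

Hence, clarify the digest, ultrafilter at 3 kDa, sterile-filter, and dilute 1:10 in serum-free, phenol red-free DMEM. Process a water digest identically, and check ergothioneine recovery.

Each well's resistance change combines handling and digest effects. Dividing by the change in medium-only wells corrects for handling:

Normalized TEER (%) = 100 × (treated after / treated before) / (control after / control before).

Findings differ among laboratories, so confirm at two hours that this value and viability reach 80% of control. Dilute further if either fails, and only then measure permeability.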